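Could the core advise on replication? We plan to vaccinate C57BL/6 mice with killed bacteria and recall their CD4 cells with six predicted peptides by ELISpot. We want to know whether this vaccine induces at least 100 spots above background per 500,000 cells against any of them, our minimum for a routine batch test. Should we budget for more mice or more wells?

Your design primes with a whole organism and reads out single epitopes. The response probably scatters across many targets, so a real epitope may give just a handful of spots. In a search for tetramer candidates, that loses useful peptides, and we would have you prime with peptides and recall with killed bacteria alongside peptide wells.

Your cutoff, however, is 100 spots from the vaccine itself. A response faint enough to vanish into background fails that test whether you detect it or not, and peptide priming would measure a different immunization.

Keep the bacterial priming, then, and spend on mice, since they are the independent replicates. Run triplicate wells, include sham-vaccinated animals, subtract each mouse's no-antigen count, and compare each peptide's group mean and confidence interval with your cutoff.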